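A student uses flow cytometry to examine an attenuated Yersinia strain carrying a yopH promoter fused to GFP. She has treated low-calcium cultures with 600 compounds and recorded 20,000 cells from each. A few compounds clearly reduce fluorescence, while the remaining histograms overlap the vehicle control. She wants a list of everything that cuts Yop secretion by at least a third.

Fluorescence from a yop promoter reflects secretion only through feedback, which appears to engage once export falls by roughly 70% or more.

**Question 1. Can she discard the compounds with unchanged histograms?**

No. A compound that cuts export by 30–50% can leave transcription normal. Counting more cells or relaxing the gate cannot reveal a shift that never occurred, and qPCR has the same blind spot.

**Question 2. What should she measure to build her list?**

She should measure export for all 600 compounds. Using a YopM–β-lactamase strain, she can mix each supernatant with nitrocefin and read absorbance (A) at 490 nm. With a secretion-null control, and allowing for cell density, inhibition is 1 − (A_compound − A_null)/(A_vehicle − A_null). Reproducible hits advance whatever their fluorescence, provided they are nontoxic, spare β-lactamase itself and hold up on gels.

**Question 3. How firm is the 70% figure?**

It rests on few compounds, so her miss rate is unknown. She can check it by titrating known inhibitors, including a partial one, and plotting fluorescence against secreted protein on gels.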